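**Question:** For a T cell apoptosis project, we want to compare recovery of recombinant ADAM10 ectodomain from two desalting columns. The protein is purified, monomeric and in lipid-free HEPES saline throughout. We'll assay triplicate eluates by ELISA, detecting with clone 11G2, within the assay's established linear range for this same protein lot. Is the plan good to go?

**Best answer:** Most people would ask whether a cytometry antibody works in ELISA, but your established range answers that.

A subtler issue is that a one-site measurement undercounts any sample in which the site is screened from view. That seems to happen on apoptotic T cells, where 11G2 signal collapses although ADAM10-dependent shedding rises, making it unfit on its own for comparison with live cells. The probable explanation is that exposed phosphatidylserine draws the epitope against the cell membrane.

For that to occur, there must be a membrane. Your samples contain soluble protein without lipid, in the same buffer, so neither eluate can hide the epitope this way.

Run it as written. Read concentrations from the standard curve, multiply by eluate volume, and divide by the amount loaded to get each column's recovery.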